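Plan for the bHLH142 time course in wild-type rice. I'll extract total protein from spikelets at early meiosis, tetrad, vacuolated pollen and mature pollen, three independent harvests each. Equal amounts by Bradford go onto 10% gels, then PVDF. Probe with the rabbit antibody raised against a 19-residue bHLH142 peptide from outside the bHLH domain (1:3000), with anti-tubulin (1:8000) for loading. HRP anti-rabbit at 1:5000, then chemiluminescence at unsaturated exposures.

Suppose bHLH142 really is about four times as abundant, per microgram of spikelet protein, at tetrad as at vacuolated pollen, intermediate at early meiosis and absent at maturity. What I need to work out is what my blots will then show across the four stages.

I picture a bHLH142 molecule in a tapetal nucleus as its spikelet is picked. For a few minutes its cell remains intact, and prompt freezing preserves it. Grinding exposes it to proteases, but cold extraction with inhibitors, followed by denaturation, leaves them little time. It is diluted by hull protein, though the fourfold difference is already defined per microgram of spikelet protein, so equal loading preserves that ratio.

On the membrane it lies unfolded, with its peptide accessible. Could the antibody settle on a relative instead? To distort the pattern, that protein would need a similar epitope, nearly the same mobility and comparable signal. Family resemblance is concentrated in the bHLH domain, which this peptide avoids, so I think that combination unlikely.

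Its neighbour tubulin may vary somewhat as the spikelet matures. That would affect normalisation without changing the bHLH142 band, and a total-protein stain would reveal it.

I expect a band near the predicted size that is intermediate at early meiosis, strongest at tetrad, roughly a quarter as strong at vacuolated pollen and undetectable at maturity. Tubulin should be broadly similar across lanes, given a secondary matching its host species, and the pattern should recur in all three harvests.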